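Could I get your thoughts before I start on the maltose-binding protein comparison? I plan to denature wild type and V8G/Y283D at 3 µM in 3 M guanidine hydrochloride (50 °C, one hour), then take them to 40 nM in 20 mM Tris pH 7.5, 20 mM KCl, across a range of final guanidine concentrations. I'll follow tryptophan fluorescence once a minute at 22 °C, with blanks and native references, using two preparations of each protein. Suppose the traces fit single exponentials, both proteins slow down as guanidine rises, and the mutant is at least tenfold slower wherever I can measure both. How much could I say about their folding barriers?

If your conclusion proved wrong despite good blanks and native references, I would look first at the dilution step. The mutant might form reversible aggregates, so that you timed their dissociation while still recovering the full native signal. To explain a tenfold slowdown, though, most of the mutant would have to stay sequestered at only 40 nM, throughout your guanidine range. Guanidine should loosen aggregates, tending to speed recovery or change the curve shape. You instead have single exponentials that slow with denaturant, as ordinary folding does. That makes aggregation unlikely, and unchanged rates at roughly 15 and 100 nM, with matched guanidine, would settle it.

The other place I'd look is the ends of the range. Wild type may fold too quickly for minute-spaced readings near your minimum of 40 mM guanidine, while near either protein's midpoint the observed rate includes unfolding. Neither undermines a comparison using well-resolved traces that reach the native signal.

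You could reasonably conclude that the mutant has a higher effective folding free-energy barrier at matched guanidine. Assuming similar kinetic prefactors, the increase is at least RT ln 10, about 5.6 kJ/mol or 1.35 kcal/mol at 22 °C. The slopes of log rate against guanidine also compare how much surface is buried on reaching each transition state. These data won't give absolute barrier heights, distinguish a destabilised transition state from a stabilised intermediate, or separate enthalpy from entropy, which needs a temperature series.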